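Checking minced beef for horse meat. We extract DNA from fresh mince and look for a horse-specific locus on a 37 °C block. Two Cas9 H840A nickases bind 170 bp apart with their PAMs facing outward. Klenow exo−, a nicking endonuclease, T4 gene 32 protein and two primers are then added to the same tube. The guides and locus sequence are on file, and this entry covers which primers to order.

Signal arises when a primer binds the flap exposed by one Cas9, is extended, and yields a strand that the other primer can copy. The second Cas9 apparently stays bound and halts that extension, so the strand lacks the far flap sequence. Primers matching only the flaps may therefore never get beyond linear copying.

1. Start each primer with a 5′ nicking-site tail, so that copying can restart repeatedly.
2. Add the complement of flap positions 16 to 1, where 1 is farthest from the PAM. This starts the first round, and its melting temperature (Tm) needs little tuning.
3. Continue inward until the added 3′ overhang alone has a nearest-neighbor Tm above 50 °C, usually at 15–25 bases. This step matters most, because only these bases can hold the shortened strand, and gene 32 protein weakens their grip.
4. Include a tube without Cas9, which should give no specific product.

The blockage is inferred and the cutoff is empirical, so try several overhang lengths if you change enzymes or temperature.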